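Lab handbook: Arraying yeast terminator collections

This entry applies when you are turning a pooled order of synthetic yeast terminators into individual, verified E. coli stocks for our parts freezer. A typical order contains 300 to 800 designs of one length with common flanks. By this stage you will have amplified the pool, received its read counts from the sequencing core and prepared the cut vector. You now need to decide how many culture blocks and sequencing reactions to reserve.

Read counts from a balanced PCR product can differ severely from frequencies among the resulting colonies. Forecasts based on them are best cases, sometimes too high by tens of percentage points. Provisionally allow for losing half the terminators. That allowance is weakly supported, so measure each library.

1. Obtain far more independent transformants than picks, with brief outgrowth, because siblings add no diversity.
2. **Scrape representative plates and sequence their plasmids with minimal amplification**, because this is the population you will sample. Scrape many more colonies than you will pick, and reserve sister plates.
3. Compare counts before and after cloning at equal depth, so that noise is comparable. Dropouts, weak correlation and a raised Gini coefficient reveal skew.
4. Sequence pilot clones to estimate the pure, readable fraction u and the error-free fraction q, because some picks are wasted.
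5. Choose N picks by averaging 1 − (1 − u·p·q)^N across all terminators, where p is plate frequency. Include absentees as zeros to avoid inflating coverage.
6. Pick in batches, updating the forecast. Reorder the remainder once that is cheaper, because further picks seldom find depleted designs.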